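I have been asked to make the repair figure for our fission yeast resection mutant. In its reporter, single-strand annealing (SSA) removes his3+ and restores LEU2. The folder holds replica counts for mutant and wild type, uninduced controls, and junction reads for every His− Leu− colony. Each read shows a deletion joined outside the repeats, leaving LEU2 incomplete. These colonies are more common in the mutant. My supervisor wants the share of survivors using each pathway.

Can I trust the replicas? They mislead when a colony has rebuilt LEU2 but fails to grow without leucine, so that SSA gets counted as end joining. Here, though, every double negative has been sequenced and has an end-joining junction. There is no hidden SSA in that class to move. I will score as usual, with His− Leu+ as SSA and His− Leu− as end joining with a deletion. I will divide each by total colonies, correct for uninduced background, and plot the strains side by side.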